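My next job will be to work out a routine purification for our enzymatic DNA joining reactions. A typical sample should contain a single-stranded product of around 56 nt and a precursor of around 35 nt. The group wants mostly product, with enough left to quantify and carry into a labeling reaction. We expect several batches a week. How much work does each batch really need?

These mixtures arise because joining rarely goes to completion, leaving precursor beside a product about 20 nt longer. Both are under 100 nt, where normal SPRI conditions won't tell them apart. My reflex would be denaturing PAGE, but that means running, cutting and eluting gels every week.

Beads can do this if I control the isopropanol. At 7.5% PEG, capture depends sharply on length, with half recovery near 39% isopropanol for 58 nt and 48% for 37 nt. The essential thing is to land between the points for my two strands. Mine are slightly shorter, so they should need slightly more, and 41% is a reasonable first try.

For that, I'll mix 50 µl of sample with 87 µl of bead suspension containing 20% PEG and 95 µl of pure isopropanol. After binding, I'll pull the beads aside, remove the supernatant, wash and elute. A 58-mer would give about four fifths recovery there, and a 37-mer about a tenth.

I can't maximize purity and yield together. For those same lengths, 38% keeps about two thirds of the long strand with little of the short, whereas 44% keeps essentially all of it with noticeable carryover.

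These expectations are for 100 ng in water on SPRIselect beads, and my exact recoveries are still an open question. Before using real samples, I'll take product and precursor separately through our buffer and beads at 38%, 41% and 44%. The outer conditions need 77 µl of beads with 78 µl of isopropanol, and 101 µl with 119 µl. Fluorometry of eluate against input will give each recovery. Lost product means I should add more isopropanol, and retained precursor means I should add less.

The group is asking for enrichment, so near-complete separation is unnecessary. I'll adopt the setting with the best yield at acceptable purity, and use gels only if none qualifies.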